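In a normal mouse raised without microbes, intestinal IL-18 almost disappears. Against that background, a mutation that boosts this immune signal stands out. In ordinary housing, mutants and normal littermates can look alike, probably because microbes induce IL-18 in both. Even perfectly matched controls can be already stimulated.

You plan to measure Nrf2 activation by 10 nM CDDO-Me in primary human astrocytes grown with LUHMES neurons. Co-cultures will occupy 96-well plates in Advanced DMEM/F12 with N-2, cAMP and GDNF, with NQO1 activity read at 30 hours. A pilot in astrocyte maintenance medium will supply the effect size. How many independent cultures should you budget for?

The effect size is being carried between environments, and it will shrink if the second one drives the same response.

- The neuronal medium corresponds to ordinary housing.
- Vehicle wells correspond to normal littermates.
- CDDO-Me corresponds to the overlooked mutation.

The pilot would therefore promise power that you lack. Through an unknown ingredient, Advanced DMEM/F12-based medium can elevate astrocytic Nrf2 even with neurons, cAMP and GDNF absent. Expect Keap1-directed activators to give about 1-fold in co-culture, which no sample size repairs.

Postpone the budget and any supplement omissions. Extend the pilot to the neuronal medium and Neurobasal/B-27. Divide each vehicle reading by the maintenance vehicle reading, and seek a ratio near 1 with induction retained. Support for Neurobasal comes only from astrocytes alone, so confirm differentiation and induction in co-culture, and size the experiment from those data.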